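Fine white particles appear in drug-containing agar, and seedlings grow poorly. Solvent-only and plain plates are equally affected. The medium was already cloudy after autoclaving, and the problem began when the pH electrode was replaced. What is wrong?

Your medium is probably too alkaline because the new electrode is reading low, so you add too much base. At high pH, calcium, iron and phosphate precipitate during autoclaving, giving both the particles and the poor growth. The affected plain plates rule out the drug and solvent.

Check a freshly adjusted batch, before adding agar, with a second meter or narrow-range pH paper. MS medium should be about pH 5.7, and needing more KOH than usual is another giveaway. Then work through these possibilities:

- The calibration may be wrong. Recalibrate with fresh pH 4 and 7 buffers at room temperature, looking for a slope of about 95 to 105%.
- The electrode may not be ready for use. Remove its cap, soak it overnight in storage solution, open any fill hole and immerse the junction when measuring.
- It may be faulty or incompatible with the meter. If it still drifts or misreads buffers, exchange it and borrow a meter meanwhile.

Discard the affected plates and repeat those experiments, after checking that a small plain batch autoclaves without precipitate. If it still clouds at an independently confirmed pH, try fresh salts and limit sterilisation to 15 to 20 minutes at 121 °C. Recheck any other solutions adjusted since the electrode was changed.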